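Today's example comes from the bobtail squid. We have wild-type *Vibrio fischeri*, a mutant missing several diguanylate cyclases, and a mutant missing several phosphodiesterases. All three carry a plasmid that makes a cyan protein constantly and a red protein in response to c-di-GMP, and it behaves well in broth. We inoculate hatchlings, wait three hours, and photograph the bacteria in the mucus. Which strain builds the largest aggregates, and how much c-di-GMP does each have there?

The phosphodiesterase mutant should drive that reporter hardest. Any side effect would hit it most, and could scatter its aggregates enough to reverse your ranking, however good things looked in broth. Evidence for this is limited to one sensor in one strain, so check yours. Give separate squid GFP-only versions of each strain, matching dose and timing, and take all sizes and counts from them. Compare area, number and compactness between versions, starting with that mutant. Where they agree, divide red by cyan after subtracting each background. Elsewhere, report host c-di-GMP as not reliably measurable.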